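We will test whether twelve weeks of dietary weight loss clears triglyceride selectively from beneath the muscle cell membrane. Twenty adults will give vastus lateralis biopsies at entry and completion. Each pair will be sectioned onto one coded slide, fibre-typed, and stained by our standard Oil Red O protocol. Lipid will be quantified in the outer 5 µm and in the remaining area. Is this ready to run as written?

Review: Staining drift over twelve weeks is the obvious objection, but processing each pair on one slide answers it. My reservation concerns the word "selectively". It rests on finding a change in one zone and little in another, which presumes that the assay is equally able to register change in both. Where it isn't, a general loss looks local, and neither coding nor pairing exposes the mistake.

Oil Red O gives grounds for that doubt. After exercise it can show loss at the periphery alone, where BODIPY 493/503 shows much the same loss centrally. The reason may be droplets hidden by background, together with stained membrane lipid at the margin. The evidence is thin and comes from lean men, so for dieting this is a suspicion. Still, the applicants could announce a specially responsive pool when the whole fibre is losing fat.

The plan needs one revision, since Oil Red O by itself cannot establish where triglyceride is lost. Make BODIPY the primary stain, applied to fixed sections for 20 minutes in darkness and imaged within about a day. Add a 2 µm band, which may represent the subsarcolemmal pool better, and specify the region-by-time interaction as the main test. Any Oil Red O findings left unconfirmed should be described as changes in staining, with a statement that central loss may have been missed.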